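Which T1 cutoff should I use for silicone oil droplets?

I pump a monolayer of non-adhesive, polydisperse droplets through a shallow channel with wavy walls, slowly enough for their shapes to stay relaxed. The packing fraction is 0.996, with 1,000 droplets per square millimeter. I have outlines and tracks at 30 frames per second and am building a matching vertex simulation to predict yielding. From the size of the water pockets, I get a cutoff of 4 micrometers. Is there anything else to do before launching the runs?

Test that cutoff first, because you may need about twice as much. Your number matches ℓ = α√((1−φ)/ρ), with packing fraction φ, number density ρ and α = 2.0. That assumes each contact shrinks smoothly until its two water pockets meet. Even non-adhesive contacts can give way abruptly with about one pocket width of flat interface left, so your simulated droplets would stretch too far before yielding.

Try α = 4.4, which gives 8.8 micrometers between pocket centers. Support for this value is limited to one emulsion system, and it is model dependent, so calibrate it as follows.

1. For many T1s, plot flat length, pocket width and the distance between pocket centers against time. Read the threshold where shrinkage suddenly accelerates. Change the camera speed and pump speed to see whether it holds.
2. Remeasure φ for each movie, focusing on the droplet equators. A drift from 0.996 to 0.998 would shorten the cutoff by about 30%.
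3. Join droplet centers into triangles. Each gets a tensor Q of magnitude ln(aspect ratio)/2, oriented along its long axis. Take the area-weighted mean.
4. Divide the time average of dQxx/dt, taken along the flow, by the time average of the pure shear rate Vxx. This gives f, the share of deformation stored reversibly in shape.
5. Fit f = 1 − 0.5 exp[(q−Q*)/λ], with q = sign(Vxx)Qxx, to obtain the yield elongation Q* and width λ. Integrate dQxx/dt = fVxx and check the result against the measured elongation along the channel.
6. Scan cutoffs in quasistatic runs that share your polydispersity and strain amplitude. Fit α by matching simulated to experimental Q*(φ), then see whether it agrees with your tracked contacts.

Your starting point has ℓ√ρ ≈ 0.28, close to the reliability limit of roughly 0.3 for polydisperse vertex simulations. If calibration pushes you past that, use the threshold from the images.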